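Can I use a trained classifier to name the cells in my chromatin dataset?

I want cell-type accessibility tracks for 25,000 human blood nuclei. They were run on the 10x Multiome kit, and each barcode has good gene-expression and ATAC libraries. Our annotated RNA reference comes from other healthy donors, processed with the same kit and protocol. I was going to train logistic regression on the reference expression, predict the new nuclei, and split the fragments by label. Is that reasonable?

Each of your ATAC profiles shares a barcode with a good RNA profile. You can therefore predict from RNA to RNA and let the barcode carry the name to the fragments, so your plan is sound.

Training on RNA labels becomes a concern when it shapes a joint embedding through which unpaired ATAC cells must be labeled. There, sharper RNA classes usually fail to improve transfer and can worsen it. Your predictions do not depend on any learned alignment between modalities.

Normalize both expression matrices the same way, select variable genes in the reference, and fit regularized multinomial logistic regression. Choose the penalty by holding out whole reference donors, and look at recall for each type so that abundant T cells do not hide errors in rare populations. Apply the model to the new RNA profiles after removing doublets. Check familiar markers and leave doubtful nuclei unassigned. Finally, join the predictions to the ATAC fragments by sample and barcode, and build one depth-normalized track per type.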